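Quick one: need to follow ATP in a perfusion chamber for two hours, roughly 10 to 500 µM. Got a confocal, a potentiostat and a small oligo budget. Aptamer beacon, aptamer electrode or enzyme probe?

I'd use the aptamer electrode. It is reversible, consumes no reagent under flow and can cover roughly your range. The catch is that the classic DNA aptamer also binds ADP, AMP and adenosine, so if cells or tissue are breaking down much of your ATP, choose the enzyme probe.

Order a published electrochemical version with a thiol at one end and methylene blue at the other. Reduce it with TCEP, deposit at about 200 nM on clean gold for an hour, and backfill overnight in 2 mM mercaptohexanol. Run square-wave scans from 0 to −0.45 V against Ag/AgCl at 25 mV amplitude. Test 10 to 500 Hz, then pick one responsive frequency and one barely responsive one to correct drift.

Calibrate before and after the run in your perfusate at working temperature, since magnesium and temperature shift the response. Check 10 µM first, as that will be the difficult end, and let the baseline settle under flow for 30 minutes.

For the enzyme route, a glycerol kinase and glycerol phosphate oxidase electrode works with your potentiostat. It needs glycerol in the perfusate and an enzyme-free control, and may saturate below 500 µM. The beacon is only worth it if you need a spatial map, because you would have to immobilise it and correct for bleaching.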